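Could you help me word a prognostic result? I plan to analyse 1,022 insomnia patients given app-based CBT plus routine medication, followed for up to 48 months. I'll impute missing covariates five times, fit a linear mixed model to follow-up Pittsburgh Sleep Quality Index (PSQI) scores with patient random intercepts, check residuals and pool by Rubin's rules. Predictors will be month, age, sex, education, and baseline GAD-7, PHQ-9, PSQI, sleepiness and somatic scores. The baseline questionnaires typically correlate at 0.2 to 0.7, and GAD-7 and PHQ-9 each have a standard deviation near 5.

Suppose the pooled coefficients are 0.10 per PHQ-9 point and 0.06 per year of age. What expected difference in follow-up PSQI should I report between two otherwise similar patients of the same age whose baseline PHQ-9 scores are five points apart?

Let's start with what the coefficient means. In our linear model, 0.10 is the expected difference in follow-up PSQI per baseline PHQ-9 point, with the other predictors held fixed. Our patients are the same age, so the age term cancels, leaving 5 × 0.10 = 0.5 points.

We might worry that GAD-7 and PHQ-9 overlap enough to destabilise that estimate. A correlation of 0.7 gives a variance inflation factor near 2, perhaps 2 to 3 with the other questionnaires included. That widens the standard error roughly 1.4 to 1.7 times without biasing the coefficient. Serious instability would need correlations around 0.9 or above, and we have 1,022 patients. Our comparison is also realistic: at a fixed GAD-7, PHQ-9 still has a standard deviation of roughly 3.6, so patients five points apart are common.

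We can therefore write: "Among patients receiving app-based CBT plus routine medication, a five-point higher baseline PHQ-9 score was associated with a 0.5-point higher expected follow-up PSQI score, indicating slightly worse sleep, after adjustment for month, age, sex, education and baseline PSQI, anxiety, sleepiness and somatic scores." For the 95% confidence interval, we multiply the coefficient's pooled limits by five.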